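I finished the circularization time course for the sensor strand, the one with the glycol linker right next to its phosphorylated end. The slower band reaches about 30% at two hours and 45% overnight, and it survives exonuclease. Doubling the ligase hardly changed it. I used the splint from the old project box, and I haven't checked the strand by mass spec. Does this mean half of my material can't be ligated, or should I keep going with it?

Keep going. The exonuclease-resistant band is very likely your circle, and a yield still rising doesn't establish a ceiling. Since extra ligase barely helped, I'd check these in order:

1. The old splint may fit poorly. Check its pairing against this strand and what lies opposite the linker, since an adenine run may stack and hold the ends out of reach. Compare one to three unpaired thymidines there, starting with two for hexaethylene glycol, and anneal at about 0.5 µM strand with 1.5-fold splint.
2. Some strands may be unphosphorylated or truncated. Get the mass spec, and re-kinase or gel-purify accordingly.
3. Adenylated intermediate may be accumulating, visible as an extra 329 Da after ligation. If so, try 10 to 33 µM ATP.

The quickest test is to recover the leftover linear band and religate it with and without kinase treatment. Rescue only with kinase implicates missing phosphate. If you just need material, scale up and purify the 45%.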